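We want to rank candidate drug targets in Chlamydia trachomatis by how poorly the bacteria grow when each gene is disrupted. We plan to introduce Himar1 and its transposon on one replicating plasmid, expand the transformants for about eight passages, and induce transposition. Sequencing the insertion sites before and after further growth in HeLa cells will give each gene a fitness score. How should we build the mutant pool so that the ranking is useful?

A hasty ranking would call genes essential when the pool was simply too sparse to have hit them. The tempting protection is to use hyperactive Himar1 C9 (Q131R plus E137K), but that can cost you the pool altogether. In at least one C. trachomatis strain, transformants carrying C9 and its transposon on one replicating plasmid die out within about four to six passages under selection, even without induction. The choice of enzyme therefore comes first.

1. Use E137K alone, retaining glutamine at position 131. These transformants survive, expand and produce chromosomal insertions. The enzyme has less than half of C9's activity in E. coli, although its cost in chlamydial insertion yield is uncertain.
2. Place it under the tet promoter plus riboswitch A. This arrangement works, whether or not E137K strictly needs the riboswitch. The same controls do not save C9 transformants.
3. Passage a few independent, uninduced transformants beside a healthy empty-vector control for all eight passages. Select for the backbone marker, since the transposon's marker can persist without the plasmid. Count inclusions at every passage.
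4. Keep the construct if the lines expand like the control. If only the control thrives, repeat with a weaker enzyme. Wild-type Himar1 reportedly survives passage too.
5. Induce a pilot at 24 hours post-infection with 2 mM theophylline and 10 ng/ml anhydrotetracycline. Maintain an uninduced stock, because the plasmid can eventually be lost under induction.
6. Confirm that induced cultures contain more distinct chromosomal insertions than uninduced ones, and use that yield to decide how many cultures to pool.
7. Compare each mutant's share of reads before and after growth, and combine the changes by gene. Treat an empty gene as informative only where coverage predicts several hits.

Build the target ranking on a pool made from E137K lines that pass both the growth check and the insertion check.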